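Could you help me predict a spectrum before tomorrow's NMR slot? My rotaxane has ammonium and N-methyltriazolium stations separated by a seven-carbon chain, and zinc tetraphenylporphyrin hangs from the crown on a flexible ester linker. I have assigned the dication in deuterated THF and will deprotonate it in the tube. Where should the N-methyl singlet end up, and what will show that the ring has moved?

Search about 0.6 ppm downfield of the present singlet, although porphyrin-free shuttles move upfield. Your dication is probably the more tightly folded state, with the porphyrin shielding the unoccupied triazolium. Shuttling breaks that contact, removing more shielding than the crown adds.

Confirm the move using the triazolium C–H (about +1.5 ppm), its adjacent CH₂ (+0.7 ppm) and the CH₂ groups beside the ammonium (−1.2 ppm). The direction is firmer than the size or the largely computational explanation, so check that a porphyrin-free analogue goes the other way.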